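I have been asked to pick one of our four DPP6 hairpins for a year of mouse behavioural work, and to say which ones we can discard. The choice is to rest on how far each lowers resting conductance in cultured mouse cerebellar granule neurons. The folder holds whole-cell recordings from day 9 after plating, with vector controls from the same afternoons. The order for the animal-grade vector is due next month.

These neurons are still changing electrically at day 9, and DPP6 knockdown shifts conductance much more once they stabilise at about two weeks. I could therefore discard a working hairpin, since same-afternoon controls cannot reveal an undeveloped effect. Before ordering, I will retest all four, interleaved with controls at days 14–18, using G = ΔI/ΔV near rest. First I will confirm that controls fire repetitively and have steady resting potential and input resistance across days. The timing evidence is only qualitative, so the ranking may hold, but I will choose from the mature recordings.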